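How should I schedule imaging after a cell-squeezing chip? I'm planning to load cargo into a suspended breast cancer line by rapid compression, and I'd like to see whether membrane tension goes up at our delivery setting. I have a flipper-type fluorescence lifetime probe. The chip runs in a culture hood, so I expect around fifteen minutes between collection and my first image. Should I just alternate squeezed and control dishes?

Alternating dishes won't recover a response that has already ended. Suspended MCF-7 cells labelled with Flipper-TR show about a ten percent lifetime gain when fixed a minute after compression, and none when fixed ten minutes after that. Expect a similarly narrow window in your line, and see whether fixation can catch it.

Start by dividing labelled cells between 1× and 0.5× PBS. At one time point, image part of each alive and fix the remainder. You want the swollen cells to have the longer lifetime either way.

For the real run, label living cells with 1 µM Flipper-TR for 40 minutes at 37 °C. Have fixative ready before starting the pump. One minute after the squeeze, give them 4% paraformaldehyde for 15 minutes at room temperature, and do the same to unsqueezed cells and an osmotic pair. Wash twice, settle on poly-L-lysine, and image the equator. Use whichever component of a two-exponential fit holds more photons.

An increase over the fixed controls is best read as a likely sign of higher tension when you fixed, with no absolute value attached. If the saline test agrees live and fixed, fix straight off the chip. If it disagrees, move the chip onto the microscope.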